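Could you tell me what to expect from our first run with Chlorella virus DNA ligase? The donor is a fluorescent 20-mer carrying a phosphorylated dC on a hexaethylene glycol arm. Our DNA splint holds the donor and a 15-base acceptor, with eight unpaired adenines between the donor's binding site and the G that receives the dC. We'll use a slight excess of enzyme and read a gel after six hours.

My concern is that your reactive group is on a leash, and its destination is at the far end of a segment that may be stiff. In any such arrangement, extra length is tolerable only if the segment can fold away. Otherwise the partners stay bound in the same complex and hardly ever touch.

The leash here is about 24.5 Å at full stretch and nearer 19 Å ordinarily. Eight stacked bases would put the destination about 31 Å away. Adenines probably hold that shape, although this is inferred from yields and geometry, without structures. With T4 ligase such a splint gives essentially nothing. I suspect you will also see mostly unreacted donor, and be tempted to conclude that your enzyme can't handle the arm.

Shorten the unpaired stretch to two thymidines, which matches the arm's usual span and gives around nine-tenths conversion with T4 ligase. Thymidines are much more forgiving, probably because they loop out: at six bases they outdo adenines about fortyfold. Simply swapping all eight probably won't be enough, though, as even eight thymidines ligate poorly with T4 ligase. Your enzyme may have its own preferences, so try two, three and four thymidines beside the original, with a T4 reaction on the two-thymidine splint as a positive control. If reach is the obstacle, the shorter splints should give clearly more product.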